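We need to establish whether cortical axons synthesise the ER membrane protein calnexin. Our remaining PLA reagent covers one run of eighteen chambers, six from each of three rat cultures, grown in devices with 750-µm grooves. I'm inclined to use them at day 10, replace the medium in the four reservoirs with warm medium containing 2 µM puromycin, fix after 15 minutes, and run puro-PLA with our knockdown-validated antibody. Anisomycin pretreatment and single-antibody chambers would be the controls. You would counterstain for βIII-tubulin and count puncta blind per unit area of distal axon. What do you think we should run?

Puro-PLA marks where a protein was made only if the labelled chains stay near their ribosomes. In a dish, a short pulse reaches everything at once and gives little time for movement. Here, puromycin in all four reservoirs would also label the somata, which make far more calnexin. Fast transport at about 1 µm per second could cover 750 µm within 15 minutes. I doubt much truncated calnexin travels that quickly, but even a little could rival a sparse axonal signal, and anisomycin would abolish both sources alike.

Delivery is also different in a device. Refilling the reservoirs to equal heights drives little flow through the channels where the axons lie, and diffusion covers only about a millimetre in that time. I could get a false negative because the drug barely arrived.

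Then there is the antibody. Knockdown validation shows that it recognises calnexin, but puromycin releases unfinished chains that mostly lack the C-terminus. Many calnexin antibodies target that cytosolic tail, and I haven't established where ours binds. If it binds there, little genuine nascent protein would be detectable. Background ligation worries me less, given the single-antibody controls, and blind counting per axon area handles differences in outgrowth. Day 10 should give enough distal axons.

Before spending any reagent, I'll check the immunogen and proceed only with an antibody against the N-terminal luminal region, validating a replacement if necessary. I'll then give puromycin to the axonal side alone, emptying both of its reservoirs and loading one so that medium flows through the channel, while keeping the somatic side higher to oppose entry through the grooves. Anisomycin and fixative will go in the same way. Each culture will supply two test chambers, two anisomycin chambers and one of each single-antibody control, with the 15-minute pulse unchanged and the three cultures treated as my replicates.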